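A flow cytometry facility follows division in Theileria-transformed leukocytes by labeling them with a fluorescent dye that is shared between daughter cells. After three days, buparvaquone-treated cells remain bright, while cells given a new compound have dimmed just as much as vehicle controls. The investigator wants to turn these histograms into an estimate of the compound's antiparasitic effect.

The natural first move is to equate unchanged division with zero effect. However, after d divisions, fluorescence is approximately F = F₀/2^d. Parasite nuclei per cell, P, influence F only through d, and division can continue normally for days despite a buparvaquone-sized fall in P. Equal fluorescence therefore cannot establish equal load.

P needs its own measurement. Stain parasite nuclei and count them microscopically in at least 50 cells per condition across three experiments. The fraction remaining is P(treated)/P(vehicle), so the effect is 1 − P(treated)/P(vehicle). Judge that against vehicle variation, regardless of dye dilution.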